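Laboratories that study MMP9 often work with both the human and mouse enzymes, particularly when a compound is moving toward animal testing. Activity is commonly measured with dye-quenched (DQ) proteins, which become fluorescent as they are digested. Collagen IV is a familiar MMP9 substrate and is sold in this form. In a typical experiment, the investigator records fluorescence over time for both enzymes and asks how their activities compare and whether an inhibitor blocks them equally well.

The choice of substrate largely decides whether this comparison works. Commercial DQ-collagen IV is human material, and the two enzymes are only about 75% identical. At 1 nM, human MMP9 gives a reproducible signal on it, while active mouse MMP9 reportedly gives none that is detectable. Compare the enzymes on gelatin or a quenched peptide, using the following procedure.

1. Note the source species of every enzyme and substrate, and validate each combination.
2. Incubate the full-length enzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.
3. Demonstrate activity on 25 µg/ml DQ-gelatin over 30 minutes, beginning with 0.25 nM human or 1 nM mouse enzyme. Alternatively, use 20 µM sensitive quenched peptide with about 0.06 nM human or 0.15 nM mouse enzyme. These amounts do not define an activity ratio.
4. Dilute each enzyme serially to locate the range where initial rate is proportional to concentration. There, compare values of (sample slope − blank slope) / enzyme concentration.
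5. To examine collagen IV, follow 25 µg/ml substrate with 1 nM enzyme for three hours at 37°C, using 495 nm excitation and 515 nm emission. Only the human trace is expected to separate from the no-enzyme blank.
6. Titrate inhibitors only where uninhibited cleavage is clear. Percent inhibition equals 100 × [1 − (inhibited − blank) / (uninhibited − blank)] and has no meaning when the denominator is near zero.

A flat mouse trace is specific to the pairing if that preparation digests gelatin and the human enzyme digests the same collagen lot. A preparation that also fails on gelatin may be damaged or poorly activated.

The mouse result rests on limited evidence and should be confirmed with these controls. It could reflect either a species mismatch or generally weaker cleavage of collagen IV. It should not be extended to higher enzyme concentrations, other proteases, or basement membranes in animals.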